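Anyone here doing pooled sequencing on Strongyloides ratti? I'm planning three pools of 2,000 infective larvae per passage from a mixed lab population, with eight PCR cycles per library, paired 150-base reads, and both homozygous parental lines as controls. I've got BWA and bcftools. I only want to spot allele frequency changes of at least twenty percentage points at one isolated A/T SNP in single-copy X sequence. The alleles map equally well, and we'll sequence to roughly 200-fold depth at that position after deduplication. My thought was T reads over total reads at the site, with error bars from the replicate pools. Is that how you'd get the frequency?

Suppose you see a twenty-point shift between passages. With an X-linked site, my first worry would be that the sex ratio had changed, since males carry one copy and females two. But S. ratti infective larvae are all female, so each pool holds 4,000 X chromosomes however many males the culture produced. Sampling that many adds at most about 0.8 percentage points of standard error, and with so many larvae at the same stage, modest differences in DNA yield should average out.

Could the sequencing produce that shift? The alleles map equally well and the sequence is single-copy, which removes reference bias and paralogous reads as explanations. An A/T substitution leaves GC content unchanged, and eight cycles followed by deduplication give little room for amplification to distort the ratio. Your parental lines will also show whether either allele is being miscalled at a rate that matters.

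That leaves read sampling. At 200-fold depth and a frequency of one half, the worst case, the standard error is about 3.5 points per pool. Averaging three pools brings it to about 2, and the difference between two passages has a standard error near 3. Your smallest change of interest is nearly seven times that.

Now suppose the frequency looks flat. The same arithmetic makes it very unlikely that noise hid a real twenty-point change. Diploid genotype calls could hide one, by labelling both a 35% pool and a 55% pool heterozygous, but you are counting reads, and the allelic depths from bcftools mpileup give you those counts directly. Error bars from three pools will be somewhat rough, though adequate for an effect this large. They describe how well you measured each passage, which is what you need to establish that the frequency moved, whether through drift or selection.

So yes, that is how I would get it. Take T reads over total reads for each pool, report the mean for each passage with error bars from the replicates, and run it as planned.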